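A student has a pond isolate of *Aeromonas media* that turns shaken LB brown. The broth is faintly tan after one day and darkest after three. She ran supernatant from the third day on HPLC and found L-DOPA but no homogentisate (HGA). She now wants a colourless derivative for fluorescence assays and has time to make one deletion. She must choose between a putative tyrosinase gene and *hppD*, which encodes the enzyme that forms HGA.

**1. Does her chromatogram justify deleting the tyrosinase gene?**

No. Free HGA can be almost gone while a culture is still darkening, probably because it oxidizes quickly and its products keep polymerizing. A third-day sample can therefore lack HGA even when the pigment is pyomelanin. L-DOPA settles nothing, since unpigmented *Aeromonas* can contain it too.

**2. What should she measure before choosing?**

She should regrow the strain and sample as soon as colour appears. Half a day either way can miss most of the signal. That estimate rests mainly on one strain, so she should also bracket the onset at intervals of 12 h or less. She should pellet the cells, add 100 µL of glacial acetic acid per mL of supernatant, spin again and freeze at −20°C. She can then run C18 HPLC at 290 nm, confirming HGA by spiking with standard.

**3. If HGA appears, what should she delete?**

She should delete *hppD*. The link is established if deletion removes both HGA and colour and complementation restores both.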